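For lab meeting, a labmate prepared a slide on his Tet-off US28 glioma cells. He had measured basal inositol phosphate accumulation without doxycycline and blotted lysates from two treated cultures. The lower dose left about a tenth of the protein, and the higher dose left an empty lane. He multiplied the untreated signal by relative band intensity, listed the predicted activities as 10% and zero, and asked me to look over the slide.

Both predictions are likely to be too low. Even with no chemokine present, US28 signals as though much of it were surplus. The first entry should read "roughly half, to be confirmed," which is about five times his figure. The second should read "unknown," because receptor that escapes detection can still produce a strong response.

I advised him to assay signaling alongside protein at zero and 1–1000 pg/ml doxycycline, using diluted lysates and several exposures for the weak bands. After dividing counts by total incorporated label, he should compute S = (treated − background)/(untreated − background). Cells without the receptor gene must supply the background, since subtracting his highest-dose wells could erase genuine signaling.

He can then plot S against the protein fraction, R, and fit S = R(1 + K)/(R + K), checking the faintest samples for misfit. K, the relative expression giving half the plateau, may be near 0.1, but support for that value is slim, and a weakly expressing clone could behave more proportionally. For a condition with no US28 activity, he needs a knockout.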